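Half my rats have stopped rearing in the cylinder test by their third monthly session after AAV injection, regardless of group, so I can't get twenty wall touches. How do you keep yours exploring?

This sounds like habituation, given that it affects all groups, so make the test feel new again. Run it early in the dark phase under dim red light, ideally in a different room. Skip any acclimation to the cylinder and start recording before the rat goes in, since the first couple of minutes are usually the most productive.

For a rat that stalls, briefly switch the lights off and on, slide the cylinder gently a few centimeters, or return it to its home cage for a minute. A novel scent centered above the cylinder can also help, but avoid luring from one side, which biases paw choice. Use the same prompts in the same order for every group.

Allow up to ten minutes, and if necessary pool with a second session the next day. Score percentage use of the affected paw, set a minimum such as ten contacts before unblinding, and treat anything lower as missing. Check weight, gait and hind feet too, because heavy or sore rats rear less, and make sure they haven't outgrown the cylinder.

If they still won't rear, the adjusting steps and vibrissae-evoked placing tests measure forelimb asymmetry without relying on curiosity. For the next cohort, use those monthly and save the cylinder for baseline and endpoint.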